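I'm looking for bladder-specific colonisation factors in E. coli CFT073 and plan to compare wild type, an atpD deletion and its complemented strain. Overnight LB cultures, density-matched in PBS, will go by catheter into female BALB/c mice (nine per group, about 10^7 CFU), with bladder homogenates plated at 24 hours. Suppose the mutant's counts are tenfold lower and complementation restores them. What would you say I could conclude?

Comparing mutant, wild type and complement identifies a colonisation factor most cleanly when the mutant is otherwise healthy, as with many adhesin deletions. Counts at 24 hours reflect growth, survival and washout together, so reading them as something specific assumes that ordinary growth is intact.

Your mutant is unlikely to meet that assumption. The atpD gene encodes the catalytic beta subunit of ATP synthase, so deleting it abolishes oxidative phosphorylation. Such strains grow more slowly, reach lower yields and cannot grow on substrates such as succinate alone. That should matter in urine, where E. coli relies heavily on amino acids and peptides. A tenfold gap needs only about 3.3 fewer doublings over the day, which this defect could easily produce. Matching the inocula by density does not equalise later growth, and complementation restores general metabolism along with everything else.

You could conclude that atpD is needed for full bacterial burden in the mouse bladder at 24 hours, and that the defect is due to that gene. You could not call it a bladder-specific colonisation factor, and the likeliest explanation is a general loss of energetic fitness. I would measure growth rate and yield for all three strains in LB and urine, and compare their fitness at another host site. Specificity would require a bladder deficit clearly beyond what those comparisons predict.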